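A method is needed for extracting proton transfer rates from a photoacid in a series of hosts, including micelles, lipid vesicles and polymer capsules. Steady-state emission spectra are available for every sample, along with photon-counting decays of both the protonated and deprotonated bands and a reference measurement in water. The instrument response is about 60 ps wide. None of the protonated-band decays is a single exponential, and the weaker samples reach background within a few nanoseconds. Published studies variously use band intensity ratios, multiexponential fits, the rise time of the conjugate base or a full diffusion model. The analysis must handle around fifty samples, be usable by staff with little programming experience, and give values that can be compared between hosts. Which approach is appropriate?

Use the steady-state band ratio, corrected by the lifetime of the deprotonated form and calibrated against water. It runs in a spreadsheet, works for weak samples and requires no model for the nonexponential decay in each host. Report the result as an effective transfer rate, since it includes the effect of geminate recombination.

For each sample, subtract a host blank, correct for detector response and separate the two bands by one fixed procedure. Calculate R, the deprotonated band area divided by the protonated area, and obtain the lifetime τ from the late part of the deprotonated decay. The rate is proportional to R/τ, so dividing by R/τ for water gives a directly comparable relative rate. For absolute values, multiply by the effective rate in water, which is the reciprocal of its amplitude-weighted mean protonated lifetime minus the decay rate without transfer.

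This assumes that only the protonated form is excited, that the dye is associated with the host, and that the ratio of the two radiative rates changes little between hosts. Check absorption or excitation spectra for ground-state base, because hosts can shift the pKa, and remove free dye or, for dye that partitions into the host, confirm that adding more host leaves R unchanged. Even hydrophilic pyranine can transfer more slowly inside phosphatidylcholine vesicles, probably through membrane contact, so if these give the water rate, gel-filter and remeasure promptly in case external dye is hiding a difference. Keep the temperature constant and estimate errors from replicate preparations.

Validate the method on two or three bright samples from each host class. Fit their protonated decays with two or three exponentials by reconvolution, and calculate the effective rate as for water, without assigning meaning to individual components. This is also the fallback where the bands overlap badly or some base is excited directly, although a tail lost in background will make the rate too high.

Rise times are useful only as a check, because the 60 ps response and spectral overlap distort them. Reserve the diffusion model for a few samples where you need to separate dissociation from recombination, as it requires clean long-time tails and a suitable geometry for each host.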